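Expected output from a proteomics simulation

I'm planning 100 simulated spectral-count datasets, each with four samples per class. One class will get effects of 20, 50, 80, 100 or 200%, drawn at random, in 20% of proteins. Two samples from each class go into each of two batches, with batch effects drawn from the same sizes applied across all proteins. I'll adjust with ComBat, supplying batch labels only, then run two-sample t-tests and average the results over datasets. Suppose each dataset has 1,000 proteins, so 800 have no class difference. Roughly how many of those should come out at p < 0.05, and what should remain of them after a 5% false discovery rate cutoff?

Let's start with 800 × 0.05 = 40, which assumes that the t-test is still calibrated after adjustment. Could ComBat manufacture a class difference? Each batch holds two samples from each class, so subtracting batch means leaves the class difference untouched. We're safe there, but we also need to look at the test's denominator.

ComBat was developed for microarrays, and treating its output as fresh data relies on the estimated correction using up a negligible share of the information. We have only eight values per protein. Our t-test assumes six residual degrees of freedom, but fitting the batch difference spends one, removing noise along with the batch effect. With full subtraction, our variance estimate averages five-sixths of the truth and t grows by about 10%. The usual cutoff of 2.45 then acts like 2.23 on five degrees of freedom, passing about 7.5% of null proteins. ComBat's shrinkage makes the subtraction incomplete, so we'd expect roughly 6 to 7.5%.

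We also have counts, whereas the method assumes roughly Gaussian values. Very sparse proteins, or Welch's version of the test, would pull the rate down somewhat, but neither restores the missing degree of freedom in a dependable way.

Now we apply Benjamini–Hochberg. Our real effects lift its threshold, so some nulls will get through. If we make 50 to 100 discoveries, the threshold is 0.0025 to 0.005, nominally admitting two to four nulls. That far into the tail, our inflation is roughly 1.5 to 2 times.

So we should expect roughly 50 to 60 null proteins at p < 0.05, somewhat above the nominal 40. A handful should survive the cutoff, roughly three to eight at that power and fewer if counts are noisy, giving an actual false discovery rate of around 6 to 8%. Averaging 100 datasets won't remove this bias. To get near 40 and the intended rate, we should fit class and batch together on suitably transformed, unadjusted counts, using five residual degrees of freedom.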